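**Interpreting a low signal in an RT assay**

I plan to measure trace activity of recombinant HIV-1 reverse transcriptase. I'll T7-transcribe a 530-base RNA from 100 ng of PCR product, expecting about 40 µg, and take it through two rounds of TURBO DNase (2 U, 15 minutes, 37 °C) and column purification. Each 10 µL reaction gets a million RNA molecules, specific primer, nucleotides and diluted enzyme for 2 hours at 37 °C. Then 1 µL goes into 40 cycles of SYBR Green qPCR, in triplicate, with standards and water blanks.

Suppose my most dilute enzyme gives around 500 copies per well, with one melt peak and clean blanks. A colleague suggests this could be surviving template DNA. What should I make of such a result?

Your colleague's idea can be checked against how much DNA there was to begin with. Roughly, 100 ng of a PCR product this size is 2 × 10^11 molecules, and 40 µg of transcript is 1.4 × 10^14, so you start with one template per 800 RNAs. Each well receives 100,000 RNA equivalents, which would bring about 120 templates if the DNase did nothing and the columns recovered both equally. Some DNA can resist digestion in RNA hybrids, but even a poor 90% removal per round leaves about one copy per well. To reach 500, you would need both complete DNase failure and a severalfold shortfall in RNA, so confirm the yield when you make it.

The qPCR polymerase also deserves a thought, because Taq can weakly copy RNA, and your wells contain RNA and a matching primer while the water blanks have no RNA. That product would give the same melt peak. However, 500 copies would require conversion of about 0.5% of the RNA. That is a lot for an ordinary hot-start mix with magnesium, particularly as heating in magnesium also fragments RNA. I would expect a much smaller background, though its level depends on the mix.

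Active DNase carried into the reaction could destroy cDNA, but the column should remove nearly all of it, and any remainder would lower your signal.

I would therefore read the result as real reverse transcriptase activity, amounting to about 5,000 cDNAs per reaction, or 0.5% of the input. Double that if your standards are counted as double-stranded molecules. Include a complete reaction with RNA and enzyme diluent but no enzyme, since this measures both surviving DNA and copying by Taq and sets your detection limit. I expect it to fall far below 500 copies.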